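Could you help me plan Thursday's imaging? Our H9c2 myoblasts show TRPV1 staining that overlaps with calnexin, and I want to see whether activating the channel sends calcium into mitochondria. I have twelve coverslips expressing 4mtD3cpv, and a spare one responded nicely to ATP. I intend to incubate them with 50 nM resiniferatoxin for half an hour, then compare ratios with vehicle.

Transfect fresh coverslips with the more sensitive mito-R-GECO1, 48 hours ahead. A slow ER leak may lift matrix Ca²⁺ too little for 4mtD3cpv, however good its ATP response looks. Titrate resiniferatoxin up to 10 µM, since nanomolar doses may be insufficient. Drop the incubation, because by 30 minutes the early rise can reverse. Instead, record a baseline in Ca²⁺-free buffer, add agonist while imaging, and compare the fractional brightening over several minutes with vehicle. This advice rests on limited evidence, so verify ER release and stable matrix pH yourself.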